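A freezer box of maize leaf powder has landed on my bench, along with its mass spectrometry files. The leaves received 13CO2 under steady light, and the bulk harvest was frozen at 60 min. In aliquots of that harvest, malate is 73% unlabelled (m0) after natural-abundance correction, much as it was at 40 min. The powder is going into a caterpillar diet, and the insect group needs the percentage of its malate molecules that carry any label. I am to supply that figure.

Maize malate at a labelling plateau makes me pause. If I were sizing the C4 cycle pool, this value would be just an upper bound, because malate with other roles probably picks up label during the hour. I'd need individual samples from 0–20 s, a regression of malate m0 (%) against aspartate m0 (%), and 100 minus its intercept. Reports vary on how much that changes the answer, so anyone wanting that pool should try both on one time course.

The insect group, though, needs to know what goes into the diet. A labelled molecule counts whether it formed in five seconds or fifty minutes. Excluding slowly labelled malate would understate what the caterpillars eat.

The direct reading is therefore right, and 100 − 73 = 27% of the malate carries label. I'll take the uncertainty from the replicate aliquots and multiply malate per gram by 0.27 if they want an amount. On the box I'll write, "At harvest, 27% of malate molecules carried 13C label."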